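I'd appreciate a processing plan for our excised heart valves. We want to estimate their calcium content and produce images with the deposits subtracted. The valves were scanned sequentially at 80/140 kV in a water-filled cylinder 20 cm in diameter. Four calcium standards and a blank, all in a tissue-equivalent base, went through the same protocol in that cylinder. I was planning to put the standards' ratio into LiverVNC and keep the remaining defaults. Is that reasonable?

Yes, that is reasonable. LiverVNC's default iodine correction distorts calcium results when it makes a substantial adjustment away from head size. In an abdomen, this can mean sequential concentrations about a fifth low or split-filter values that saturate. Your 20 cm cylinder is already head-sized, and in sequential scans at that size the correction matters little. Your standards also share the valves' geometry.

Measure each standard's mean HU in both series, plot the 80 kV values against the 140 kV values, and enter the fitted slope as the ratio. Keep the default correction and the fat and soft-tissue bases, which suit your samples.

Process the standards first and fit enhancement HU against known concentration. As with any calibration, check that their virtual non-contrast values sit near the blank's. Then process the valves with identical settings, outline the deposits, and convert their mean enhancement to concentration using your fitted line. Multiply by the outlined volume if you want calcium mass, and export the virtual non-contrast series as your subtracted images.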